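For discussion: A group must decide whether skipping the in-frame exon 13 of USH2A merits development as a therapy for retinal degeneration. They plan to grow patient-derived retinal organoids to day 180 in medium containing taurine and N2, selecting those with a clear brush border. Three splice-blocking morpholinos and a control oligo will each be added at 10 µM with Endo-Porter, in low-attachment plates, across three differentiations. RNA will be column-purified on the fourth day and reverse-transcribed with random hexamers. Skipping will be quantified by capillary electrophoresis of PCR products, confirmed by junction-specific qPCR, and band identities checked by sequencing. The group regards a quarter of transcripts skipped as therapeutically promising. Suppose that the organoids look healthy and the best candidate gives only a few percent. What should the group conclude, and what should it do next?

A few percent could reflect the measurement, the oligos or their access to the nucleus, and these have different consequences for the programme.

Morpholinos can stay bound to RNA through purification and obstruct reverse transcription. However, their targets lie in or beside exon 13, so this would hide unskipped transcripts and inflate apparent skipping. PCR also favours the shorter product, and any decay of mutant transcripts would push the same way. Random hexamers avoid dependence on copying this very long message from its tail. With qPCR and sequencing in agreement, the assay is unlikely to be concealing substantial skipping. Other retinal cells should dilute the signal little, because USH2A is expressed mainly in photoreceptors.

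Delivery is much less secure. Morpholinos are uncharged, and Endo-Porter releases them only after cells have taken both up by endocytosis. The brush border used to select good organoids is also a layer of inner and outer segments and surrounding matrix, which could trap the amphipathic peptide away from the cell bodies. Photoreceptors do lie at the surface, so access is plausible, but nothing here demonstrates it. Healthy organoids and an inactive control oligo would look the same whether delivery succeeded or failed. Taurine and N2 offer no obvious reason for interference.

Timing could add to the shortfall, because only newly made transcripts can be skipped, and four days may leave much of the older message in place. Three sequences also sample little of a large exon, and none of these measurements tests whether the shortened usherin works.

The group should conclude that these oligos missed its threshold under these conditions, while the therapeutic idea remains unresolved. I am confident of that, but only moderately sure that delivery is responsible. Before deciding, it should repeat the test with a validated splice-switching morpholino against another photoreceptor transcript, and extend treatment to a few weeks. If that control works while exon 13 skipping stays low, the evidence would then count against these sequences.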